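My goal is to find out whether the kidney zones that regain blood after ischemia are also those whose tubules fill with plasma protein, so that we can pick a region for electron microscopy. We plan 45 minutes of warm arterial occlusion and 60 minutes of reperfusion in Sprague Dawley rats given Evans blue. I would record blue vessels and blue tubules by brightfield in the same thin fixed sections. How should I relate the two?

Taken at face value, those slides would tell you that blood returns almost without leak, and you could discard the very region you want. Vessels that receive dyed blood remain clearly blue in thin fixed sections, while leaked dye goes unseen, even though the whole cut kidney is dark blue. Use the dye for blood entry and an albumin antibody for leak.

1. About five minutes before unclamping, give 50 mg/kg Evans blue in 1 mL of saline by vein. Dose nonischemic controls as well.
2. At harvest, weigh, halve and photograph the kidneys. Controls should have pale cortex with blue vessels.
3. Fix the tissue, cut neighboring sections, and outline the same zones on each.
4. Leave one section unstained and record where red cells are blue. These mark blood that arrived after injection.
5. On its neighbor, quench endogenous peroxidase and apply rabbit monoclonal anti-albumin, 1:1000 in 10% goat serum, overnight at 4 °C. Continue with peroxidase-conjugated secondary at 1:400 for 50 minutes, five minutes of diaminobenzidine (DAB), and one minute of hematoxylin.
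6. Process further injured sections with the primary omitted and with DAB only. Hemoglobin develops DAB, so congestion could otherwise pass for leak.
7. When those controls are satisfactory, find the percentage of tubules per zone with brown lumens or diffuse cytoplasmic stain. Omit vessels and small absorption droplets, which also stain in healthy kidneys.
8. Set each zone's percentage beside its record of blood entry, rat by rat.

The antibody gives a workable map, although it has not been shown to outperform dye on matched sections. It cannot reveal when or by what route albumin arrived, so overlap will not prove that the returning blood supplied it. Choose for electron microscopy the zone where albumin-positive tubules and blue red cells most consistently occur together.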